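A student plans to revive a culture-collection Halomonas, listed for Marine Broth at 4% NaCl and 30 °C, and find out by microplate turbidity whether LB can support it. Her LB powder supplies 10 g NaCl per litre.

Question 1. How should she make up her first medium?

She should bring the LB to 8% total NaCl by adding 70 g per litre. Matching the listed 4% is tempting, but approximately a fifth of Halomonas strains fail in LB at their listed concentration, and most of those have listings of 5% or lower.

Question 2. Suppose she tried 4% anyway, and only her Marine Broth control grew. Would that show that LB lacks a nutrient?

No, although it would show that the stock is alive. Around three quarters of such low-salt failures are cured just by taking NaCl up to 8%. To claim a nutrient requirement, she would have to restore growth by adding that particular component.

Question 3. Suppose the 8% culture is still clear after one night at 28 °C. What should she do next?

She should keep incubating, because about a fifth of strains show nothing overnight. If growth remains poor after 14 days, she should switch to 2% total NaCl. She should adopt the LB that supports both revival and a subculture started at OD600 0.05.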